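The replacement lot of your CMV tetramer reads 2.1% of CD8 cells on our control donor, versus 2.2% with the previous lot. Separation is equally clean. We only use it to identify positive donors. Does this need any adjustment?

No adjustment is needed. A reading of 2.1% against 2.2% is well within ordinary staining and counting variation, and the equally clean separation shows that the new lot is performing as it should. Even with 20,000 CD8 events, counting alone gives a standard deviation of about 0.1 percentage points at that frequency.

Keep the same amount of tetramer, staining conditions and positivity cutoff. There is no reason to retitrate, apply a correction factor or retest donors you have already classified. Record both lot numbers and this comparison as your acceptance check, and carry on screening with your usual control donor.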